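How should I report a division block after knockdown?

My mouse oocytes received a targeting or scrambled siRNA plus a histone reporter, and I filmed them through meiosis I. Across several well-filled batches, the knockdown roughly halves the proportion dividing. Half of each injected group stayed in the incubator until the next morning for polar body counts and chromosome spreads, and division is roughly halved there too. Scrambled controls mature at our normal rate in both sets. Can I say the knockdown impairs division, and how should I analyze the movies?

A hasty write-up might label this a possible imaging artifact and undersell a sound result. That concern applies when a defect has been seen only in filmed cells, because a manipulation can increase sensitivity to imaging in a way that identically filmed controls do not cancel. Your incubator oocytes were never filmed, and they show a defect of similar size. You need no additional imaging controls and can make the ordinary comparison.

1. Define the outcome, such as anaphase onset by a fixed time after release from arrest. Apply the same inclusion rules to both groups, and score with the labels hidden if possible.

2. For each batch, tabulate how many oocytes you followed and how many divided. Show the batches individually so that readers can see whether they agree.

3. Subtract the knockdown proportion from the scrambled proportion. The approximate standard error is √[p₁(1−p₁)/n₁ + p₂(1−p₂)/n₂], where each p is a proportion dividing and each n is a group size. The difference plus or minus 1.96 standard errors gives a rough 95% confidence interval. For the formal test, account for batch, for example with a Cochran–Mantel–Haenszel test.

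4. Present the incubator counts beside the movie counts, analyzed in the same way. Include the spreads, which establish whether chromosomes segregated when a polar body appeared.

5. Use the movies to describe where progress stops, including whether chromosomes align and how long metaphase lasts. When you report anaphase timing or segregation errors, say that these come from the subset of cells that divided.

You can state that the knockdown impairs the first meiotic division, subject to the usual evidence that the siRNA depletes its target and acts specifically. Give the size of the deficit and its interval, and mention that it appears in both filmed and incubator-matured oocytes.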